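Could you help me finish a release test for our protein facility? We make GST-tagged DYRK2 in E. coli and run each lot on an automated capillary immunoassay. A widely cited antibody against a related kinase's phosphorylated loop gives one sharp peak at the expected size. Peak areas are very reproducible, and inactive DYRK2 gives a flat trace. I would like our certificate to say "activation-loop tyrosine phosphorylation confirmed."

For now, certify "tyrosine autophosphorylation detected; residue not identified," and list the antibody. Your capillary separates by size, so phosphates anywhere on the fusion can feed the same peak, and inactivating the kinase removes them all. Citations do not settle this. The phospho-HIPK2 (Tyr361) antibody has published use for DYRK1A Tyr321 but also reacts with bacterial DYRK1A-Y321F. Your reagent needs its own check.

1. Produce a DYRK2 loop tyrosine-to-phenylalanine mutant beside the active and inactive forms, using your production protocol.
2. Run each with the candidate antibody, general anti-phosphotyrosine and anti-GST.
3. Remove the inactive form's background from each phospho-peak area and divide by the GST area. Leave out ratios with GST near baseline.
4. If the loop mutant keeps a candidate-antibody peak, retain the broader wording. Its activity may differ, so subtracting its area will not yield occupancy.
5. If that peak vanishes while general phosphotyrosine persists, your proposed wording is reasonable for this expression system.
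6. If both vanish, the mutant may just be inactive. Obtain tandem mass spectrometry before certifying the residue.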